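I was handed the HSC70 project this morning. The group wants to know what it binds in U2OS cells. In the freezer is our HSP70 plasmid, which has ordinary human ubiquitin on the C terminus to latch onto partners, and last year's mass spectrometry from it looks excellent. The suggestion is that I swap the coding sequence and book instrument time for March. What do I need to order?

I need mutagenesis primers, because that ubiquitin must become K48R first. HSP70 tolerates the wild-type version, but with HSC70 I should expect almost nothing, where a thousand or so partners might be detectable. HSC70 helps deliver clients for destruction, so chains growing from lysine 48 probably doom the fusion and whatever it has caught. That explanation is unproven, but the fix is cheap. I'll change lysine 48 to arginine in both baits and their controls, sequence them, and rerun HSP70 alongside so that the lists are comparable.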